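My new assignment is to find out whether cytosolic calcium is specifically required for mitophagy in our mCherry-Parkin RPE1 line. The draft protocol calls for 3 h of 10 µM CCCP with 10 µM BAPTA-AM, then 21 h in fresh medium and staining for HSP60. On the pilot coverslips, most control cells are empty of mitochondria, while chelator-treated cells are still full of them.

I should start at 5 µM BAPTA-AM and let an autophagic flux assay decide the final dose. In this cell type, 10 µM can shut down general autophagy, which would produce those coverslips even without a mitophagy-specific role for calcium. At 5 µM, I expect weaker inhibition but a better chance of interpreting it.

I'll load cells with vehicle, 2.5, 5 or 10 µM exactly as for staining, each with and without CCCP. Every condition needs two wells, one receiving 200 nM bafilomycin A1 for about 2 h. Subtracting normalized LC3-II in the well without bafilomycin from that in its partner gives flux. Only doses that stay close to vehicle go forward to scoring, where I'll count the percentage of cells retaining more than five mitochondria.

Should inhibition vanish at those doses, the chelator hasn't established specificity. Should it remain, I'll seek confirmation by silencing the mitochondrial calcium uniporter. Evidence for this narrow window is limited, so I'll examine the size and uncertainty of any flux change even if it is nonsignificant.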